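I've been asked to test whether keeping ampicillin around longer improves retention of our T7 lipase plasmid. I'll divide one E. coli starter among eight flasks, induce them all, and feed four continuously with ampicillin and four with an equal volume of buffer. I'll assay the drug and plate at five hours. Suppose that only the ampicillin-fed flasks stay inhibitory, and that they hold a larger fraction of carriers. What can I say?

Dilution by the feed isn't a concern, as every flask receives the same volume.

I would be explaining better retention by longer drug exposure, so I should ask whether my intervention also changes something else that could earn the credit. It would if I were prolonging exposure by weakening β-lactamase expression. That can improve retention equally well with no ampicillin, probably because the cells have less marker to make.

But that alternative requires constructs that differ in marker expression, and all my flasks come from one starter. Nobody is getting a cheaper plasmid. I'm varying the drug itself, and checking that it stays inhibitory.

The ordinary reading holds, then. I'll compare selective-to-plain colony ratios across the two sets and, given that result, report that sustained selection raises the fraction of carriers at five hours.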